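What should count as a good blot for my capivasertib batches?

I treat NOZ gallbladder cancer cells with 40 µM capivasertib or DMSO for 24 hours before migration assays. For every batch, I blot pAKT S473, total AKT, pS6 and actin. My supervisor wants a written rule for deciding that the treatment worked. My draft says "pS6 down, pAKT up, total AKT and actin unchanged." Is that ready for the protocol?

Best answer: Drop "total AKT unchanged." A day of capivasertib at this dose can lower AKT protein, so your draft could reject successful treatments. Write this instead: "Pass if pS6/actin is below matched DMSO, confirmed with pPRAS40 or pGSK3β, and actin shows even loading. Reduced total AKT is allowed but not required."

Normalize each band to actin separately, because shrinking AKT inflates pAKT/total AKT. pAKT usually rises with capivasertib, but it can fall in some settings with ATP-competitive inhibitors. Fix its expected direction and your numerical limits from about three pilots before collecting migration data.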